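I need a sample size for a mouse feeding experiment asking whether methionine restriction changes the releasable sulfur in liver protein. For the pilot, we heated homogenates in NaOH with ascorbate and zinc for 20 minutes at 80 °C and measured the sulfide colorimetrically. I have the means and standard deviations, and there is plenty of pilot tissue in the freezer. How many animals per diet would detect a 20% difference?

Remeasure the frozen tissue before calculating, because your present mean and spread may largely reflect the chemistry. Ascorbate is unnecessary for liberating sulfide and markedly cuts recovery from albumin in NaOH at 80 °C. Its effect in liver is uncertain, so no correction factor will rescue the pilot. Hydroxide adds scatter, and your short incubation may leave release unfinished.

1. Bring 0.5 mg of liver protein to 50 µL. Include blanks, sulfide standards, albumin and albumin-spiked homogenate throughout.
2. Mix in 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, with no reductant. Postponing zinc until after heating forfeits roughly four fifths of the signal.
3. Seal and shake at 95 °C for 45 minutes. Check on pooled homogenate that this reaches the plateau.
4. Pellet at 8,000 g for 2.5 minutes and give three washes with phosphate-buffered saline.
5. Resuspend in 200 µL water. Add 50 µL of 4 M HCl containing 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride, and wait 30 minutes.
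6. Lower the background by adding 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Dry the top layer and take it up in 25 mM HCl.
7. Read at 663 nm and express nanomoles of sulfide per milligram of protein, which equals µmol/g. Expect albumin near 270.

Now take the new between-animal standard deviation, s, and set d to 20% of the new control mean. For 80% power at a two-sided 5% level, you need approximately 16 × (s/d)² mice per diet. Round up, and confirm with a t-based calculation if the number is small.

Name the endpoint alkali-labile sulfur. Disulfides feed into it, so a claim about polysulfides would need independent evidence such as mass spectrometry.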